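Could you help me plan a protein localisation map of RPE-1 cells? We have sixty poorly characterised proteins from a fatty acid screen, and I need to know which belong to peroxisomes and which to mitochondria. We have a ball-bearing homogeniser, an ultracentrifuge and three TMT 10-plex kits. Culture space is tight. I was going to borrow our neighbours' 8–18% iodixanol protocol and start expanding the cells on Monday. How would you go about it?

These data arise because each organelle spreads across the fractions in its own pattern, carrying its proteins with it. You identify residents by that pattern, so no fraction has to be pure.

The borrowed gradient sorts by density, and your two organelles may band close together on it. Pelleting speed instead follows diameter² × (particle density − medium density). Closely spaced spins can therefore separate their profiles more clearly, probably because mitochondria tend to be larger. You would also need only about a quarter of the cells.

1. Choose differential centrifugation for this pair. Its likely weak spots are peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Your question needs no separate chromatin preparation.
2. Use your homogeniser gently, with isotonic sucrose and no detergent. Spin out intact cells at 200 × g.
3. Pellet successively at, for example, 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g. Save the last supernatant too.
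4. Put each replicate's ten fractions into one TMT set, and scale every protein's profile to total one.
5. Look beyond the first two principal components before calling anything unresolved. Check whether endosomal markers track your peroxisomes.
6. For each pair, calculate the mean Euclidean distance between the marker sets across all fractions. Divide it by each set's own mean internal distance. A ratio around one means poor separation.
7. Combine classes that remain unresolved, then train the classifier and check its cross-validated marker F1 scores. Perhaps 35–40% of all proteins will get a confident single location, so some of your sixty will probably stay unassigned.

Blot a pilot for PEX14, a mitochondrial marker and calnexin before opening the kits. My preference has support from just one human line, and experience with iodixanol is mixed. In mouse liver, a denser gradient after preliminary pelleting separates your pair well, with peroxisomes banding lower in the tube.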